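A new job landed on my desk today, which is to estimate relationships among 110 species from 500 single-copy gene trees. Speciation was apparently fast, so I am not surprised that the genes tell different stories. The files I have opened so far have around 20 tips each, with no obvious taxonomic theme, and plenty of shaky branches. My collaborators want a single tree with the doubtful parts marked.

My reflex is hybrid weighted ASTRAL, but 20 of 110 means about 82% missing. Around that level it can lose to plain ASTRAL-III, and shaky gene trees do not guarantee that weighting will help.

So I will first tabulate absences for every gene and see how they fall across clades. Scattered gaps up to about 60% would justify my reflex. Between 60% and 80%, I would compare it with ASTRAL-III. Genes confined to clades would point toward support-weighted ASTRID, though that is untested beyond about half missing.

If my first impression holds, I will run Asteroid, unweighted ASTER and ASTRAL-III, expecting Asteroid to do best, and mark their disagreements. They get the untouched trees, since adding supports can arbitrarily split polytomies of identical sequences. Should cleaning take us past 90% missing, ASTRAL-III will need Asteroid's splits in its search.

These cutoffs are thinly supported. For a close call, I will simulate genes, apply our gaps, re-estimate trees and supports, and compare Robinson–Foulds errors on the same replicates.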